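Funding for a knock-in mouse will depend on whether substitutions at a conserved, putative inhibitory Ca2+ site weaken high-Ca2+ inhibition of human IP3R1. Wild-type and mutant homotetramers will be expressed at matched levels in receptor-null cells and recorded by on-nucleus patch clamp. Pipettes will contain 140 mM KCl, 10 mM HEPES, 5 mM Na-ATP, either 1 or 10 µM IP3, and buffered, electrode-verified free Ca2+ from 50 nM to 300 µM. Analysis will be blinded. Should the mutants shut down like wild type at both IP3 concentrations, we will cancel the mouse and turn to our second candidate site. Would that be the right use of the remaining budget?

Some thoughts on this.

Cancelling assumes that a real inhibitory site must reveal itself under these conditions, so I want to see how a mutant could still shut down normally. Native subunits cannot supply the inhibition in null cells. Measured free Ca2+ removes the worry about buffering errors, and the range should cover the descending limb. Using two IP3 concentrations helps, although both are fairly high.

What never varies is ATP. It is an allosteric regulator of IP3R1 that increases opening and changes its Ca2+ dependence, and 5 mM without magnesium is a strongly stimulating dose. With abundant IP3 as well, wild type may already be about as resistant to inhibition as it can get. Removing one inhibitory contribution could then make little visible difference, with both channels eventually closing through other Ca2+ sites. ATP also binds calcium, so at the top of your range a substantial share becomes CaATP. Your electrode confirms free Ca2+, but free ATP will be changing for both genotypes.

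Would an effect hidden in this way matter to a mouse? It could, because most cellular ATP is bound to magnesium, leaving free ATP far below 5 mM, and IP3 signals are often submaximal. Matching curves would therefore show that the site is dispensable under strong stimulation, while leaving its physiological role open. I can't say that masking is more likely than not, but it is plausible enough to undermine a final funding decision, and cheap to test beside a mouse.

I would not cancel on that result alone. First repeat the wild-type and mutant curves at subsaturating ATP, around 0.1 mM, with 1 µM IP3 and free Ca2+ verified again, comparing the half-inhibitory concentrations. If the mutants resist inhibition there, the mouse remains a reasonable candidate. If they still match wild type, move the money to the second site.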